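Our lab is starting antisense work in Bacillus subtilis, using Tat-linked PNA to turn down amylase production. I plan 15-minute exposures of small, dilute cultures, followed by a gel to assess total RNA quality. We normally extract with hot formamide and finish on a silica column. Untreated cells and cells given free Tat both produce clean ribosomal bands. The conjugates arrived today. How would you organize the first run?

Make it a comparison of lysis methods on conjugate-treated cells. In Salmonella, intact Tat-PNA plus hot formamide produces a pronounced 23S and 16S shift that survives cleanup, whereas lysozyme extraction gives normal bands. Free Tat gives no warning. This is not established for Bacillus, so test it directly.

1. Grow enough for two extractions each of untreated, free Tat, scrambled conjugate and targeting conjugate samples.
2. End exposure with RNAprotect Bacteria. After 10 minutes, centrifuge for 20 minutes at 4°C and 21,000 × g.
3. Process half by formamide. Treat the remainder with 0.5 mg/mL lysozyme in TE (pH 8.0) for 5 minutes at room temperature, including three quick vortexes, then add 3.5 volumes of RLT. Check yield, since your organism may need different digestion conditions.
4. Bind both preparations to miRNeasy columns at 60% ethanol.
5. Inspect equal 60–100 ng loads using 6% polyacrylamide, 7 M urea and SYBR Gold.

Adopt the lysis that aligns both conjugates' rRNA with untreated rRNA, and repeat this check for every new conjugate.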